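Large T protein is used to keep mouse fibroblasts dividing indefinitely, partly by holding back the damage regulator p53. Yet heavy, lasting DNA damage can still switch on p53's target genes and halt division, probably because strong signaling activates enough of the restrained protein.

A redesigned plant receptor is meant to give cells a switch operated only by a new chemical. High doses of its original hormone still trip it weakly, probably through leftover affinity. In both systems, a function that has been written off can still show in the results.

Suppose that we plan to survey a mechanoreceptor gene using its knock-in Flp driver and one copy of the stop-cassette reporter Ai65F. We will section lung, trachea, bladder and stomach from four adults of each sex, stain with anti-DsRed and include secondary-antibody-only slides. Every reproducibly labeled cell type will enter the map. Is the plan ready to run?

The scoring rule assumes a perfect off state without measuring it, so any remaining activity will count as a positive.

| System | Supposedly off | Unexpected output |
|---|---|---|
| Fibroblast | Inhibited p53 | Target genes induced |
| Receptor | Old hormone response | Weak switching |
| Ai65F | Reporter without Flp | tdTomato |

The map would gain false entries, which antibody controls cannot catch because the protein is really there. The match is one of pattern only: Ai65F's mechanism is unknown, and its distribution comes from limited observation.

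The plan needs amending, because Ai65F alone can reproducibly label vessels of the trachea, bladder and gut.

- Add one-copy reporter-only mice, stained and imaged identically.
- Examine all four organs, since clean lung does not clear the others.
- Check transcripts in unlabeled cells too, since a cross can capture most expressing cells in one tissue and few in another.
- Treat visceral vessel labeling as probable background, and exclude it wherever the controls share it.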